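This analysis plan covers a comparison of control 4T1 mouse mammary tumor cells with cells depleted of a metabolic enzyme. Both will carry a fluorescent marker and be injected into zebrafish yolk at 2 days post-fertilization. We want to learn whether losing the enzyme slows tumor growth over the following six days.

A day 6 comparison alone could confuse slower growth with poorer persistence. Lines that flourish elsewhere may increase, plateau or decline in yolk, and B16 melanoma at 31 °C grows there for three days before falling suddenly.

Because findings vary among laboratories, we will first graft control cells into yolk and perivitelline space at one temperature. Both pilot and main experiment will be imaged daily on days 0 to 6. Our measure will be projected area × mean fluorescence, calibrated to cell number and scaled to day 0.

No peak will be presumed. Where one appears, we will compare growth (peak/initial) and persistence (final/peak) separately. Otherwise, we will compare final/initial.

Dexamethasone prevents the late B16 loss, though its benefit for 4T1 is unsettled. It will be our first response to a similar late fall, given at a tolerated dose to both cell groups and checked against vehicle controls. If control cells expand only in the perivitelline space, the enzyme comparison will take place there.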